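Sucrose gradients are used to find out which molecules travel with ribosomes. A weakly bound small RNA, however, can let go during lysis and spinning, and so appears to have been free all along unless the cells are adequately fixed.

In situ hybridization is used to map cones in fish retinas. Its rough processing probably dislodges patches of cells, giving low counts although the survivors label well. In both methods, the least secure material is lost before it can be measured.

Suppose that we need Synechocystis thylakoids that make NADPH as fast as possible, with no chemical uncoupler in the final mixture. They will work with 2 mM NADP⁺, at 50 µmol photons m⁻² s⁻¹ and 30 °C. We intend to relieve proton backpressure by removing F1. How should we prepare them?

Any wash that frees F1 puts its neighbours at risk. With the usual choice, EDTA, the phycobilisome antennae go the way of the RNA and the cones. Because light is limiting, stimulation stalls near 35%, which is easily mistaken for the maximum.

Since extraction is the purpose here, we cannot simply avoid it. Strip thoroughly, then rebuild. Use 10 mM EDTA for an hour at 4 °C, sonicate on ice, and wash twice with 10 mM MgCl₂ replacing the EDTA. Per 5 µg chlorophyll, add purified phycobilisomes containing 18 µg phycocyanin and 9 µg allophycocyanin. Pellet after 20 minutes in darkness, and expect about double the rate of unstripped membranes reconstituted alongside.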